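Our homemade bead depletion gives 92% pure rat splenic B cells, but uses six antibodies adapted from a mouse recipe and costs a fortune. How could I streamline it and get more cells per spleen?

I'd try three biotinylated antibodies with streptavidin beads: anti-CD3 (G4.18) for T cells, anti-CD11b/c (OX-42) for myeloid cells and anti-CD161 (10/78) for NK cells. If your recipe includes anti-CD4, drop it first. Unlike those of mice, most rat marginal zone B cells carry CD4, so it probably costs you many of them without lowering purity. A separate CD8 antibody is largely redundant, and red cell lysis replaces an erythroid antibody. Avoid anti-mouse IgG beads unless they are rat-adsorbed, since they can capture B cells through surface immunoglobulin.

Start with about 1 µg of each antibody per 10 million cells in 100 µl, for 15 to 20 minutes on ice, in PBS with 0.5% BSA and 2 mM EDTA. Wash well, then compare full, half and quarter bead doses, as beads are usually the main expense. Run your current cocktail alongside on the same spleen, checking purity with CD45RA (OX-33).

For yield, mince the spleen, press it gently through a 70 µm strainer and rinse thoroughly. Limit lysis to three to five minutes, and add DNase before the EDTA buffer if cells clump. Resuspending the bead fraction and separating it again recovers trapped B cells. Count B cells before and after each step to locate your losses, scoring marginal zone (IgM-high, IgD-low) and follicular cells separately to catch selective loss.

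If purity drops, stain the contaminants and restore only the antibody they call for, leaving CD4 out. If the cells needn't be untouched, CD45RA positive selection takes one reagent and usually exceeds 95% purity. For occasional preparations, a commercial rat kit may be cheaper overall, but check whether it contains anti-CD4.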